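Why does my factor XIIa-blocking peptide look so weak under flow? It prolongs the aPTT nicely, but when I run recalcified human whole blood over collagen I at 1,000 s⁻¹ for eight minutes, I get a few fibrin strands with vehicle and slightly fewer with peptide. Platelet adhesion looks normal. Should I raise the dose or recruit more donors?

Overlay a second, downstream collagen spot with about 500 pM tissue factor (TF) before blocking, and use it as your main readout. Your present surface makes too little fibrin to reveal much inhibition at any dose. Although TF sounds as though it would bypass your target, fibrin on immobilised TF can still rely partly on factor XIIa, giving a bigger absolute drop.

Tune the coating until vehicle fibrin appears mostly between four and eight minutes. Alongside vehicle and peptide, run corn trypsin inhibitor (CTI, 40 µg/mL at the draw), inactivated factor VIIa (1 µM), and those two together. Expect TF to speed clotting, inactivated VIIa to curb it, and the pair to beat either blocker.

Subtract peptide coverage from vehicle coverage for each donor and spot, then subtract the collagen difference from the TF difference. Show baselines and skip percentages near background.

Experience varies between labs and the data are limited, so confirm that CTI works on your TF spot. If it does not, adjust TF before blaming the peptide. Adding soluble TF to the blood may behave differently.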